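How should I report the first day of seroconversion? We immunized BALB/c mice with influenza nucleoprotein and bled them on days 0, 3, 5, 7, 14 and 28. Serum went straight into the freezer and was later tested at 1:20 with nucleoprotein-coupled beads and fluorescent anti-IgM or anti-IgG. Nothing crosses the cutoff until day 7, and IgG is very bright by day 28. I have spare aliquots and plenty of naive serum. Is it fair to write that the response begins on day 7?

**Best answer**

Serum that goes straight into the freezer keeps its complement active, and that can cut a bead signal to between a half and a tenth of what it should be. Complement probably coats the captured antibodies, leaving less access for your fluorescent reagent. Day 28 has enough antibody to stay bright anyway, whereas a small day 5 response could vanish.

Before naming a day, take spare early, peak, late and naive samples and divide each in two. **Hold one half at 56°C for 30 minutes before diluting it.** Do not extend the time, because mouse IgM may suffer. Assay the halves side by side in twofold steps from 1:20 to 1:160, with separate IgM and IgG detection.

For each pair, calculate heated median fluorescence divided by unheated median fluorescence. A ratio well above that of naive serum points to interference, as does an untreated sample that gets brighter when diluted. Don't rely on dilution as the cure, though. It can uncover plentiful IgG while weak IgM stays negative throughout the series.

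Next, run about 25 naive sera and take their mean plus three standard deviations as the threshold. Each combination of isotype, treatment and dilution needs its own. Heating can lift the threshold by up to about half, so borrowing the unheated value could give you a falsely early onset.

Make sure the heated readings drop at each dilution and that beads without antigen remain close to background. Then retest all days under whichever condition best distinguishes weak samples from naive ones. Heated serum at 1:20 is the first candidate. Report the earliest positive bleed, and call earlier ones "not detected under these conditions."

Not every lab sees a benefit, so check the separation with your own antigen and skip heating if it adds nothing or harms the antibodies.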